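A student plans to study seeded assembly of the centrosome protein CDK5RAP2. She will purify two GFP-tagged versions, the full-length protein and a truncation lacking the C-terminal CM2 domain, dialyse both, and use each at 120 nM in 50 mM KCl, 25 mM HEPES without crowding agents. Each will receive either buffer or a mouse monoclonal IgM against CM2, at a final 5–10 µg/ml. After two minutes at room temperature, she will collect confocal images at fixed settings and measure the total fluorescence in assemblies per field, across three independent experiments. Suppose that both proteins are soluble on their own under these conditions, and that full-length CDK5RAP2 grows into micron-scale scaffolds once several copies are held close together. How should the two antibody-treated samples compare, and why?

An IgM is usually a pentamer with ten antigen-binding sites. When it binds CM2, it can hold several full-length CDK5RAP2 molecules close together, which is the condition stated to trigger scaffold growth. At roughly 900 kDa, 5–10 µg/ml corresponds to about 5–11 nM IgM, so the 120 nM protein is in roughly ten- to twentyfold molar excess. That favours several copies binding each antibody, leaving further protein available to add to the seeds.

The truncation lacks the epitope. The antibody cannot gather it into seeds, and with no crowding agent present it should remain soluble, as it does on its own.

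One might wonder whether such a large antibody could clump either protein nonspecifically in low salt. Some IgMs do precipitate at very low ionic strength, but this is mainly a problem at much higher antibody concentrations and with less salt than 50 mM KCl plus buffer. A few micrograms per millilitre is also thousands of times too dilute to act as a crowder. Moreover, the truncation receives the same antibody in the same buffer and shares most of the sequence and the GFP tag, so general stickiness would show up in that sample too. Nonspecific clumping is therefore unlikely to affect the comparison.

The antibody-treated full-length sample should contain many bright, micron-scale scaffolds, with total fluorescence in assemblies far above its buffer control. The antibody-treated truncation should stay diffuse, with few or no assemblies and a signal close to its own buffer control. The difference arises because the IgM can bind, cluster and thereby nucleate only the protein that carries CM2.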